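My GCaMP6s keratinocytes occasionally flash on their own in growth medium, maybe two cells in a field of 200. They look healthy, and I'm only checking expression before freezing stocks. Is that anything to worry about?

No, that's normal. Healthy keratinocytes have occasional spontaneous calcium transients, and two cells in 200 is unremarkable, especially just after a medium change or moving the dish. The flashes also show that your GCaMP6s is working.

Resting GCaMP6s is dim, so a quick look can underestimate how many cells express it. If you want a proper count, add about 5 µM ionomycin to a spare well in calcium-containing medium and see what fraction lights up. Otherwise, go ahead and freeze them while they're still subconfluent and growing well.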